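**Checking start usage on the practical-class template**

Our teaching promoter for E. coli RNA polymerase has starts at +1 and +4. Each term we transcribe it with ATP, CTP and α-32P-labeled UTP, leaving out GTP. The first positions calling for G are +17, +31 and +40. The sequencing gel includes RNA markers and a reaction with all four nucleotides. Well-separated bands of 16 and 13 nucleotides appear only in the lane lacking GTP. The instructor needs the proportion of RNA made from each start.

An RNA made without one nucleotide has a length equal to its stop position minus its start position, so length identifies the start whenever only one plausible pairing fits. Stops can leak through misincorporation or contaminated stocks. When two stops are as far apart as two starts, downstream RNA can therefore match the upstream length. The longer band then gives only an upper bound until its 5′ end is identified, most directly with the downstream start's γ-32P nucleotide.

On this template, the starts are three bases apart and the second stop lies fourteen bases beyond the first. The ordinary reading by length is correct.

1. **Record the expected sizes, so that others can check the assignment.** The +1 start gives 16 nucleotides at the first stop, followed by 30 and 39. The +4 start gives 13, followed by 27 and 36. Nothing that reaches a later stop can land in either measured band.

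2. **Compare the two reaction lanes.** Abortive products would be expected to persist with GTP present. Both bands depend on its omission, as halted transcripts should.

3. **Assign the bands against the markers.** The 16-mer comes from +1 and the 13-mer from +4. The gel resolves them, so no end-labeling reaction is needed.

4. **Measure each band and subtract local background.** Use an unsaturated exposure, because saturation understates the stronger band.

5. **Divide each signal by the number of U residues in that RNA.** Each U contributes one labeled phosphate position, so this converts radioactivity into relative numbers of molecules. Call the results X for the 16-mer and Y for the 13-mer.

6. **Report X/(X + Y) for +1 and the remainder for +4.** No subtraction for read-through is required. Note the reaction conditions with the result, since RNA shares reflect start preference only if turnover is similar at both sites.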